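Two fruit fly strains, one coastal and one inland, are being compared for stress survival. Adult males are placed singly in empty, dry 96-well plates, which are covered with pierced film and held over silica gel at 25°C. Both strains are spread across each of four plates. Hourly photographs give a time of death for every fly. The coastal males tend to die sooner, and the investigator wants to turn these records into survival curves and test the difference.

Begin with what produces a recorded death. A fly can die from the challenge under study or from an accident of its housing. Treating these as separate risks gives

observed death rate = rate from the challenge + rate from housing.

Subtracting one strain's rate from the other's cancels the housing term only if both strains suffer equally.

That can fail when flies spend weeks sealed above moist food. Water evaporates, condenses and merges into droplets, which appear to kill some strains more readily than others. The remedy there is to replace plates every 2–3 days, since enlarging the wells does not help.

These wells, however, started empty and dry, and they stand over silica gel. There is no moist food to supply droplets, so that risk drops out. Drying is the intended challenge. No plate changes are needed, and the ordinary calculation follows.

1. For each strain and hour i, count the flies alive at the start, n(i), and those dying during the hour, d(i).
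2. The estimated chance of dying in that hour, having reached it, is d(i)/n(i). The chance of surviving it is therefore 1 − d(i)/n(i).
3. Surviving through hour t requires surviving every hour up to it, so multiply: S(t) = [1 − d(1)/n(1)] × … × [1 − d(t)/n(t)]. This is the Kaplan–Meier curve.
4. Read the median as the first hour at which S(t) is 0.5 or less.
5. If the strains were alike, each hour's expected coastal deaths would equal all deaths that hour multiplied by the coastal share of flies at risk. Calculate this within each plate.
6. Sum observed minus expected coastal deaths over hours and plates. A log-rank test stratified by plate squares this sum, divides by its variance and compares the result with chi-squared on one degree of freedom.

A clear difference, consistent across plates, can be reported as poorer survival of coastal males under desiccation.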